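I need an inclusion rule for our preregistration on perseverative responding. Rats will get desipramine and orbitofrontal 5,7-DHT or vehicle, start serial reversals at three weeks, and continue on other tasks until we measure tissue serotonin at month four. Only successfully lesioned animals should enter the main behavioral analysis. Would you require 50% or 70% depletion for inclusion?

Use neither, because both could discard most of your properly lesioned rats. Orbitofrontal serotonin can fall by about 80% at three weeks yet recover fully by about three months. Preregister that terminal levels should be near sham and will not determine inclusion.

Validate the procedure in separate lesioned and sham rats collected as reversals start. Allow about 16 × (SD/difference)² + 1 per group, using the expected early deficit, for 80% power at two-sided 0.05. This cannot certify individual behavioral animals. Recovery timing is only loosely established, so pilot it at your dose.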